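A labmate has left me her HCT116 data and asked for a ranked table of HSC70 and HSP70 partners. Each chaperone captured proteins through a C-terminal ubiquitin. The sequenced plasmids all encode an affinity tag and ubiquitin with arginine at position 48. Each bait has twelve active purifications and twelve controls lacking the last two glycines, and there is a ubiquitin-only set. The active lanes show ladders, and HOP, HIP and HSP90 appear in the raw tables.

A covalent trap only reports partners whose conjugates survive until lysis. When the fused ubiquitin retains lysine 48, HSC70 can come back almost empty while HSP70 looks normal, probably because its conjugates are degraded. That would mean rebuilding before any ranking. Her plasmids all have arginine there, however, so they are already K48R and are matched across baits. I can analyze the data as they stand.

I'll normalize each sample to recovered bait and fill missing values from the bottom 5% of intensities. Enrichment will be the mean of the active samples divided by the mean of their glycine-deleted controls. I'll shuffle labels 1,000 times for p-values, hold the false discovery rate at 5%, and drop anything that ubiquitin alone captures.

Then I'll sort the survivors by enrichment and confirm that the familiar co-chaperones made the cut. My note to her will say that lists shift considerably between experiments, so hits that return in an independent repeat deserve attention first. No cloning is needed.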